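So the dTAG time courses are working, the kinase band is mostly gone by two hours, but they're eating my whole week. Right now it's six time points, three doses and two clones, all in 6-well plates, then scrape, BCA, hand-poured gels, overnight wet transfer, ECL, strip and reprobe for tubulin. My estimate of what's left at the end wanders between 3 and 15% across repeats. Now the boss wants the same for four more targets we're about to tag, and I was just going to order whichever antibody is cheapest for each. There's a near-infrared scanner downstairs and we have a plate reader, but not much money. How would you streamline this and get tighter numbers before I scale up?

Switch to two-colour near-infrared blots, since ECL and stripping probably cause much of your scatter.

1. Choose one dose from a two-hour pilot, then run four time points. Check the second clone at the endpoint only.
2. Seed 24-well plates evenly, stagger dosing to harvest together, and lyse in 80 µL sample buffer. Skip scraping and BCA.
3. Transfer cold for an hour at 100 V and normalise to total protein stain.
4. Include untreated lysate from the tagged line at 100, 25, 12, 6 and 3%. Report anything fainter than your lowest reliable standard as below that limit.
5. Put HA in the new donors so one good monoclonal covers all four, rather than gambling on cheap antibodies. If you do buy any, choose epitopes away from the tagged end, since an antibody to that terminal peptide may miss the fusion.

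If your reader measures luminescence, add HiBiT too. The reagent costs money, but 96-well time courses would replace most blots.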